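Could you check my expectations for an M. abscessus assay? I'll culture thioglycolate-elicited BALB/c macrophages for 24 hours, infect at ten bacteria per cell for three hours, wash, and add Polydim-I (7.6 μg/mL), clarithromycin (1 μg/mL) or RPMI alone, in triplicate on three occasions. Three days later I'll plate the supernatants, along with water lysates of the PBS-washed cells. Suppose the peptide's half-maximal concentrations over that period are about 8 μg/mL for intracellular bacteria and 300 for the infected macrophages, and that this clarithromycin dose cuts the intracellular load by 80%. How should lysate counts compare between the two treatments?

A macrophage in this assay adheres for a day, takes up bacteria for three hours, and then spends three days in peptide before being washed and lysed. If the peptide damaged its membrane, it could release bacteria or detach, lowering the lysate count without any intracellular killing. However, 7.6 μg/mL is about fortyfold below the half-maximal toxic concentration, which already applies to infected cells over the same period. A simple dose-response curve gives roughly 2–3% cell loss, far too little to explain a halving of the count. Bacterial growth may itself kill some macrophages, particularly in untreated wells, but the supernatant plates will help reveal substantial release.

A bacterium inside the cell experiences whatever drug reaches its compartment. With clarithromycin, many M. abscessus strains gradually induce macrolide resistance through erm(41), which could weaken the effect. The stated 80% reduction already describes the outcome in this assay, however, so no further discount is needed.

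At harvest, the bacterium is released into water, which mycobacteria tolerate well, and could meet residual drug on the way to the plate. The PBS wash removes most extracellular drug, and lysis and serial dilution greatly reduce the rest. Carryover is therefore unlikely to suppress lysate colonies, although it could matter more for undiluted supernatants.

The peptide dose is almost exactly its half-maximal antibacterial concentration, so it should leave about 50% of the RPMI control count, while clarithromycin should leave about 20%. Polydim-I lysates should therefore yield roughly 2.5 times as many colonies as clarithromycin lysates, a difference of about 0.4 log. For a control count of one million, that means about 500,000 versus 200,000. Both treatments reduce the intracellular load relative to untreated cells, with clarithromycin more effective at these doses.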